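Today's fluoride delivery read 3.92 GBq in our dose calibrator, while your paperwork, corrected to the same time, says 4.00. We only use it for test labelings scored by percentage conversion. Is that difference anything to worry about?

No. That is a 2% difference, well within normal agreement between two dose calibrators, where about 5% is a common working tolerance. Small differences in calibration, vial geometry or clock time easily explain it. For fluorine-18, 2% is only about three minutes of decay.

Percentage conversion is a ratio within each sample, so your results are unaffected. Record your own reading of 3.92 GBq and go ahead with the labelings.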